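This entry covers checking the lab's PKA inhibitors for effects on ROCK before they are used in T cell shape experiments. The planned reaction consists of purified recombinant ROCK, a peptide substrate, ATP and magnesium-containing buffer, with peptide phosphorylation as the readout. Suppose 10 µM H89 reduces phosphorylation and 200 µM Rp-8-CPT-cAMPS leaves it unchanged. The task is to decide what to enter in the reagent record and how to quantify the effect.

1. Read the result as H89 acting outside PKA. The same drug pattern needs more care in CXCL12-stimulated CEM cells, where Rp-8-CPT-cAMPS misses a PKA contribution until the stimulus is lowered three- to fourfold. This reaction contains no PKA, so there is no hidden contribution to uncover.

2. Run the usual vehicle, no-enzyme and known ROCK inhibitor controls. They define full activity and background, and show that the assay detects inhibition.

3. Add H89 to a completed, stopped reaction. An unchanged signal excludes interference with detection.

4. Titrate H89 while product formation is linear with time. Calculate remaining activity as (signal with H89 − background) / (signal with vehicle − background), then fit the concentration that halves it. This lets users compare potency between compounds.

5. Note the ATP concentration. H89 competes with ATP, so its apparent potency depends on that value.

6. Record H89 as a ROCK inhibitor, with its fitted potency, and record Rp-8-CPT-cAMPS as inactive against ROCK at the concentration tested.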